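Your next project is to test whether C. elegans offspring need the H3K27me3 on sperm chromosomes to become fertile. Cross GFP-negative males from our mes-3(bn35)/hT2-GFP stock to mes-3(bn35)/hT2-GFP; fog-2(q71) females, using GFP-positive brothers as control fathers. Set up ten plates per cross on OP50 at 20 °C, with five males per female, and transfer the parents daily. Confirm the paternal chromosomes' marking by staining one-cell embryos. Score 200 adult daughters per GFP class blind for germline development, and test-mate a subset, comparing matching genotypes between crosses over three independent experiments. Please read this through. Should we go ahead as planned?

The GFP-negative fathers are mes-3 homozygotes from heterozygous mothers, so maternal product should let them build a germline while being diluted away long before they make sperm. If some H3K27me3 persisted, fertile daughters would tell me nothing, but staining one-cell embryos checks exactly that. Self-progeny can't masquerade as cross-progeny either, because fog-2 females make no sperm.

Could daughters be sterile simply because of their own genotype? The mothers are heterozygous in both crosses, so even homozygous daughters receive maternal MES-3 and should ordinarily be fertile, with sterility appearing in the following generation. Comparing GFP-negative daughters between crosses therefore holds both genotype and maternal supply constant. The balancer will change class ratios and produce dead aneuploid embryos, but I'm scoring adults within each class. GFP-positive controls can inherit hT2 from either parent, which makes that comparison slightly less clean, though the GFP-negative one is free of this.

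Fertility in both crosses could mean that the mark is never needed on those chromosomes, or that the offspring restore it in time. It could also mean that our particular conditions hide the need. Is anything we chose for convenience able to affect the outcome? We picked fog-2 just to prevent selfing, yet it is part of the genotype that makes the egg. Nothing in the genetics tells me that this matters. Experimental results, however, have tied the sterility to mes-3/+ mothers that are also homozygous for temperature-sensitive fem-2. With those mothers, most daughters from unmarked sperm tend to be sterile, even with a working mes-3 copy. The mechanism is unknown and support for a strict requirement is slim, but using fog-2 alone could miss the effect.

So I wouldn't proceed as written. I'll build mes-3(bn35)/hT2-GFP; fem-2(b245ts), feminize the mothers by raising them at 24 °C, and check that they cannot self. Mating to both kinds of male and rearing will be at 15 °C. Running our fog-2 crosses beside these will show whether the original design can detect the sterility.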